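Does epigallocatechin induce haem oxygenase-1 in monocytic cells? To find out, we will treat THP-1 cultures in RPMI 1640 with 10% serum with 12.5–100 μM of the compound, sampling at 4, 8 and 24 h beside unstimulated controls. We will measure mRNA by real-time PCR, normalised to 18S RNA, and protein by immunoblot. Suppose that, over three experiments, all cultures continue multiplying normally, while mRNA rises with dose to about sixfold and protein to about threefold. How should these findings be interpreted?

The obvious reading is that epigallocatechin induces haem oxygenase-1 in THP-1 cells. The transcript rises with dose, the protein rises with it, and the result holds over three experiments. A sixfold increase in mRNA alongside a threefold increase in protein is unremarkable, because protein accumulates later and depends on its own rates of synthesis and turnover. The two measurements also support each other, since a fault in 18S normalisation would not produce a stronger band on an immunoblot.

What could undo this reading is toxicity. Haem oxygenase-1 responds to many kinds of cell injury, so it is reasonable to ask whether concentrations up to 100 μM are simply damaging the cultures. For that to explain the result, the damage would have to be substantial and increase with dose as the signal does. We would then expect slowed growth or cell loss, particularly at the highest concentration by 24 h. Instead, every culture continues multiplying normally, including those with the strongest induction. General cell injury is therefore not a credible explanation for the rise.

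The straightforward interpretation holds. At concentrations that leave proliferation intact, epigallocatechin induces haem oxygenase-1 in these monocytic cells, raising its mRNA in a dose-dependent manner to about sixfold and its protein to about threefold over unstimulated controls.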